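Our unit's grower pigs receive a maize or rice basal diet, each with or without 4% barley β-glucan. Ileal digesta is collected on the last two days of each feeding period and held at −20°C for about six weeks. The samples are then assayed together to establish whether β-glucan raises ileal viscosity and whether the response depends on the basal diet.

Assay every sample, including controls, both unheated and after 10 minutes at 80°C. Thawing alone can leave essentially the whole β-glucan response undetected.

1. Thaw, stir and spin the digesta (12,000 × g, 10 minutes) to remove particles, then halve the supernatant.
2. Heat one half in a tightly closed tube, then mix and cool it. This is thought to redissolve polymer aggregated by freezing.
3. Run both halves at 20°C and 129 s⁻¹ so that they are comparable. Choose a wide-range cone, since increases can exceed a hundredfold.
4. Subtract the heated maize control from the heated maize treatment, and do likewise for rice, because heat roughly doubles control readings too.
5. Test supplement, basal diet and their interaction on log values to handle unequal variation, accounting for repeated sampling of pigs.
6. Present heated and unheated results together, because heated values indicate only the thickening that can be recovered. How closely they match the ileum is untested, so compare them with fresh readings of the same samples at the next collection.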